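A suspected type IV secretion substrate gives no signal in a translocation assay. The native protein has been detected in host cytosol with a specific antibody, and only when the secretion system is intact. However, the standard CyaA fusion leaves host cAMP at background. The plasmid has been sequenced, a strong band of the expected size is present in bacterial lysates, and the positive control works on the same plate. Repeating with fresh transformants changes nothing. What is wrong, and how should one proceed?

The most likely problem is that CyaA is on the wrong end for this protein. It can mask the secretion signal or disturb folding or chaperone binding, so a fusion can be well expressed yet never exported, and fresh transformants will behave the same way. The antibody result is good evidence that the native protein is a substrate.

1. Check the orientation first, and build the opposite one with the same promoter and backbone. If CyaA follows the effector, rebuild with CyaA at the N terminus, keeping the native stop codon, since most type IV signals are C-terminal. Remove any C-terminal epitope tag or vector-derived residues too. If CyaA is already at the N terminus, build effector-CyaA without the effector's stop codon, as some substrates are delivered efficiently only that way round.
2. If both orientations fail, the fusions may resist unfolding or obstruct a chaperone-binding site. Try a flexible linker and, in parallel, CyaA fused to the last 50 to 100 residues. A negative truncation is inconclusive, as some substrates need signals elsewhere.
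3. The strong band could reflect aggregated protein or an excess over its chaperone. Check solubility, lower expression, and coexpress any known chaperone.
4. The cyclase may be inactive in this fusion. Assay cleared bacterial lysate with ATP and magnesium, with and without calmodulin. Strong calmodulin-dependent activity points to a delivery problem.

Confirm expression of new constructs and test them alongside the secretion mutant, at the time when the native protein is detectable. A secretion-dependent signal in either orientation is enough. If they remain negative, try a small tag such as HiBiT, testing each end, or rely on the antibody assay with a control for bacterial lysis.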